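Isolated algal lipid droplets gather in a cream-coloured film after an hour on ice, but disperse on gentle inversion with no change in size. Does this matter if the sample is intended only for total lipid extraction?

No, this is ordinary creaming. The droplets float because they are less dense than the buffer, and easy redispersal at the same size shows that they have not appreciably coalesced. Even coalescence would leave the total lipid unchanged.

Just invert immediately before taking each aliquot so that it is representative. Better still, extract the whole sample and rinse the tube with extraction solvent to recover any film on the wall, using glass for chloroform steps.

Go ahead with your usual Folch or Bligh and Dyer extraction, counting the sample volume as part of the water. If you cannot extract that day, store it at minus 80 °C, ideally under nitrogen, to limit lipolysis and oxidation.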